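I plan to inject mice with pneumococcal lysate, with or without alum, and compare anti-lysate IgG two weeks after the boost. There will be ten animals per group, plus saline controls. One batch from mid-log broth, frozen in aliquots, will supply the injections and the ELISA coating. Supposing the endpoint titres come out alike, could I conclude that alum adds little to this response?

With a null result on cultured antigen, it's sensible to ask whether the plate displays what the immune system saw. If it doesn't, differences can hide among antibodies that go undetected. That is probably why broth lysate understates responses to pneumococcal carriage, where bacteria live in biofilms, and why carriage comparisons need a second coating of biofilm lysate from a strong former.

That problem requires two different versions of the organism, and you have only one. Your syringes and wells are filled from the same batch, so there are no biofilm-specific responses to miss.

Run it as planned. Check that saline controls stay low, compare log titres, and report the fold difference with its confidence interval. If that interval excludes a worthwhile gain, you can conclude that alum adds little to total anti-lysate IgG at this dose and time.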